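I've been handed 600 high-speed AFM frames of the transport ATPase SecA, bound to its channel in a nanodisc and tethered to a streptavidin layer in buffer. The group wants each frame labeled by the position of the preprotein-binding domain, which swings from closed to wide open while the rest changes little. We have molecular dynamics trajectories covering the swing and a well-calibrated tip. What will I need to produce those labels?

First I must render training images line by line, giving the molecule a fresh small shift, tilt and rotation for each line. The tethered particle jiggles during scanning, which roughens its outline. Matching whole frames to static templates would chase those edges and could select wrong conformations, even with our calibrated tip and restricted tilt. I'll make the jitter cover our frames' raggedness, then train a classifier and denoiser against the known states and clean partners. Only after assigning a state will I fit its structure to the denoised frame for orientation.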